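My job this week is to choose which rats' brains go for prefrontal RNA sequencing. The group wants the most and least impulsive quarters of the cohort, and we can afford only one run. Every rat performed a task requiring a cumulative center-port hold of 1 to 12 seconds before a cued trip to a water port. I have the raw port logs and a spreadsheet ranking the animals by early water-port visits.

The expression comparison can only be as good as this ranking, and the ranking reflects completed responses alone. A rat that keeps pulling out and ducking back in could land in my least impulsive group. Such incomplete responses usually outnumber completed ones severalfold, so the spreadsheet probably omits most premature behavior.

Before selecting tissue, I will rescore withdrawals preceding the cue. Quick returns with no water-port visit count as premature initiations, while early water-port visits count as false alarms. I will hide the old ranks while setting cutoffs for flicker and disengagement. With correction trials removed, I will divide each count by trials, keeping multiple events, and treat holds above four seconds separately so that easy trials do not flatten the differences.

Next I will plot the two long-hold rates against each other within each sex. If the rankings agree, selection is simple. If they disagree, I will favor rats that are high on both or low on both and retain both scores for the expression analysis. I cannot assume that initiations rank individuals better, so I will also check stability across sessions.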